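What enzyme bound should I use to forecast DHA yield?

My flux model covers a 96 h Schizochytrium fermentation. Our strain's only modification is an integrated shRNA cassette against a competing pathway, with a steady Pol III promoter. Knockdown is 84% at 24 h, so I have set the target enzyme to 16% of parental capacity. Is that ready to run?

Let that capacity rise to about 30–36% by 96 h, assuming it tracks mRNA. Silencing in Schizochytrium weakens despite steady promoters, possibly because the host has no RNA-dependent RNA polymerase to amplify it. A fixed bound could therefore inflate your yield. Supplying that polymerase restores roughly 20% late in culture, suggesting a final knockdown between 0.84 − 0.20 = 0.64 and 0.84/1.2 = 0.70. This discount is provisional, so rerun with losses of 5–35 percentage points. If your conclusion changes, measure the transcript at 96 h.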